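An unchanged paired-pulse ratio does not mean unchanged release

In amyloid β experiments, it is unsafe to read an unchanged paired-pulse ratio (PPR) as unchanged release probability. PPR usually falls as release rises, but it is measured through AMPA receptors, which can desensitize or saturate. In mouse hippocampal slices, low oligomer doses can leave standard PPR unchanged yet lower it in cyclothiazide, a desensitization inhibitor. In rat hippocampal cultures, 200 nM oligomers increase exocytosis.

Make imaging your main measure of release, using pHluorin reporters in cultures or FM1-43 in slices. A workable protocol uses 300 µm slices at 35°C in ACSF with 2 mM calcium, 1 mM magnesium, 10 µM NBQX and 50 µM APV. Apply 20 µM FM1-43 from 3 minutes before until 2 minutes after 1,200 stimuli at 10 Hz. Wash for 15–20 minutes in 0.2 mM ADVASEP-7. Image every 15 seconds while unloading at a fixed rate, starting with 5 or 10 Hz, and compare half-lives.

As a supporting test, measure PPR with 100 µM cyclothiazide in both groups. Record at least 10 stable minutes at 0.067 Hz with pulses 25 or 50 ms apart, add 10 nM oligomers or vehicle, and remeasure after 30 minutes. Divide the second slope by the first. Include time-matched slices without cyclothiazide to separate drug effects from drift.

One unreplicated explanation is that oligomers desensitize AMPA receptors at rest, biasing PPR upward and hiding increased release. This assumes that first-pulse desensitization normally lowers PPR, which is disputed. Cyclothiazide could instead alter release, inhibition or oligomer action. Imaging without the drug works whichever explanation is right.

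Results differ between labs: cyclothiazide can raise control PPR, leave it unchanged or lower it. Measure yours before and 10 minutes after adding it, alongside time-matched solvent controls. If PPR rises, test whether oligomers blunt the rise; otherwise, do not invoke masking by desensitization.

The PPR fall that appears only in cyclothiazide applies to mouse CA3-CA1 synapses with 10 nM synthetic oligomers. Release also rises in hAPP J20 slices, while exocytosis at cultured inhibitory terminals is unchanged. Direction varies, so check it in your preparation: 20 nM oligomers enhance CA3-CA1 transmission, but release can fall, with raised PPR, at 400 nM and in APP/PS1 or 5xFAD mice. For brain-derived oligomers and other pathways, assume neither that masking occurs nor that PPR is reliable.

By default, image release before calling it unchanged, and use PPR in cyclothiazide only as supporting evidence.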